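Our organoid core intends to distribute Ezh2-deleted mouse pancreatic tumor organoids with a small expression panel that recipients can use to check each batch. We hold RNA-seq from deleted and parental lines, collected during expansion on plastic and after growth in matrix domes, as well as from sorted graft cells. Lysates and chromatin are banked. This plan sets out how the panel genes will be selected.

Panel genes will be chosen from dome cultures, the format recipients will use. Picking familiar Polycomb targets or the strongest responders on plastic could cause sound batches to fail. In mouse lung adenocarcinoma, Hox activation after Ezh2 deletion is confined to monolayers. Tumoroids preserve H3K27me3 at those promoters and instead induce lineage genes that lose it. Whether pancreas behaves likewise is uncertain, so we will test that first.

We will estimate the deletion effect separately for domes, plastic and grafts, and tabulate raw Hox counts before filtering. Genes silent in both dome genotypes will be listed as unexpressed and excluded, whatever their fold change.

Eligible markers must have log fold change above 0.5 and FDR below 0.05 in both domes and grafts, together with a twofold or greater fall in organoid H3K27me3. Active EZH2 add-back must suppress them, and a catalytic mutant must not.

Knockout status will be certified by EZH2 protein and bulk H3K27me3. The panel will specify the medium, which may influence the response, and will not cover inhibitor-treated cultures.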